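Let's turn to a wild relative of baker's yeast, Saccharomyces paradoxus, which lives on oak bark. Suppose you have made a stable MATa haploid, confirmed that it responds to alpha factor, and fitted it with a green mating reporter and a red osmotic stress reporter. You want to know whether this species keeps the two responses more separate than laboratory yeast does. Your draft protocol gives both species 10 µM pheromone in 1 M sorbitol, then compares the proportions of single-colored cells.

As drafted, your comparison might really measure which species dies more readily. In laboratory budding yeast, that mixture can kill roughly a third of cells within two hours, even though sorbitol alone is well tolerated. The dead stop producing reporter and may fluoresce red, just like a cell that has chosen one pathway. With 0.75 M KCl in place of sorbitol, expect about a fifth as much death.

So begin with KCl. We cannot assume its advantage carries over to your oak yeast, because the evidence comes largely from one laboratory background and the mechanism is unknown. You will have to check both species yourself.

Here is the procedure. Dissolve 2.24 grams of KCl in a final 20 mL of normal-strength synthetic complete medium, and include alpha factor at 20 µM. Combine this one to one with growing cells, halving the concentrations to 0.75 M and 10 µM. For each species, also set up a culture with salt only, one with pheromone only, and one with neither.

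Take samples at the start, at two hours, and at your endpoint, and stain them with 0.01% methylene blue. Score several hundred cells in each. Blue cells over all cells gives your dead fraction. If the combination kills far more than five or six in a hundred by two hours, let the controls tell you which stimulus to reduce. You might drop to 0.5 M KCl, for instance, in both species.

Now measure fluorescence over about three hours, so that a slower species does not seem unresponsive. Run each unlabeled parent alongside to expose false signals. Decide which cells are dead without consulting either reporter, leave them out, and report the excluded fraction for each species. Should you want sorbitol as a non-ionic control, analyze its survivors only. A difference in single-colored cells tells you about signaling only once you know those cells are alive.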